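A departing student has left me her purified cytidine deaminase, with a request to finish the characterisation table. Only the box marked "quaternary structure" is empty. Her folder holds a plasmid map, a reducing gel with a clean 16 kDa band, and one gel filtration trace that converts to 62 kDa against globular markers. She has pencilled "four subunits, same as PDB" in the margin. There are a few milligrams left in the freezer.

I cannot enter four yet. Elution tracks size, so six tightly packed or partly dissociating subunits could give that trace, and her reducing gel would hide disulfides. I need the plasmid sequenced against the PDB entry, since even one strain-specific cysteine can alter assembly. I also need a non-reducing lane. Then I will weigh the complexes by native mass spectrometry across a dilution series, cross-check with multi-angle light scattering, and compare with and without DTT if linked chains appear. The table will list each species with its variant, concentration, buffer and redox state.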